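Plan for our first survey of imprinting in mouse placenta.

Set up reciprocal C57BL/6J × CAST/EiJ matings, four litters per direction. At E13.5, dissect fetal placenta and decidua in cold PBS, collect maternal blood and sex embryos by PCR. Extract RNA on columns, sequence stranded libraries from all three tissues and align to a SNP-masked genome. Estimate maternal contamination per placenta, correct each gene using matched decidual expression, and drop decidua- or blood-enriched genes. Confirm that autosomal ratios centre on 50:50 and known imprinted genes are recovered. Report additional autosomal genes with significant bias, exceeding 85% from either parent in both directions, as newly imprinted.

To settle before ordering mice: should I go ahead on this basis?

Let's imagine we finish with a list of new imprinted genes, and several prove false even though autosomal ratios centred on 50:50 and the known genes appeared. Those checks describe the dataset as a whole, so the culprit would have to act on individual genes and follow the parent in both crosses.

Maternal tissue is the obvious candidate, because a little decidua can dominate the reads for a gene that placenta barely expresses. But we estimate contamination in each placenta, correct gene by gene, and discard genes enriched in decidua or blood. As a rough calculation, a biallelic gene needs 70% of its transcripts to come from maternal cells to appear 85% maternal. At 5% contamination, those cells must express it roughly 45 times as strongly as fetal cells do. Could that happen without our decidual sample warning us? It could if expression is confined to the maternal cells bordering invasive trophoblast, which are the hardest to dissect away. If that band makes up about as small a share of the decidual sample as of the placental one, the gene looks similarly abundant in both. We would keep it, subtract very little, and see strong maternal bias in every litter.

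Cell-type markers readily differ by that much, and our screen selects precisely the genes with extreme ratios. Even a handful could therefore rival the true new discoveries. A stricter cutoff would not separate them, nor would finding transcripts in trophoblast, because both sides may express the gene. We need to know whose cells supplied the maternal reads. Paternal calls have no such ambiguity.

I would order the mice, with the claim narrowed. We report new paternal genes as planned and leave new maternal genes unresolved. Any that we wish to call imprinted must first retain their bias in cells of verified fetal genotype from both cross directions.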